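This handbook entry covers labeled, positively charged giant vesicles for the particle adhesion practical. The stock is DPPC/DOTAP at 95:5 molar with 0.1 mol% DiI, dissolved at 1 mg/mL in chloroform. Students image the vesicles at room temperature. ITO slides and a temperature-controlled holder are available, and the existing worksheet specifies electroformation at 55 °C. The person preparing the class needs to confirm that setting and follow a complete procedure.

A hasty decision based on the names DOTAP and DiI would put this chamber in the cold and leave a gel-phase film that barely swells. Swelling near 3 °C is meant for DOPE/DOTAP containing about 5 mol% aromatic dye, which develops connections between bilayers from roughly room temperature upward. This stock has no DOPE and very little label. It is mostly DPPC, a bilayer-forming lipid that melts near 41 °C, so the conventional rule holds. **Keep the setting at 55 °C.**

1. Spread about 15 µL of stock on clean ITO. A thin, uniform deposit hydrates more evenly than a thick spot.
2. Dry the slides under vacuum for at least 15 minutes, because leftover chloroform alters membrane behavior.
3. Build the chamber with a 1 mm spacer, fill it with prewarmed 150 mM sucrose, and seal it. Sealing prevents evaporation from concentrating the sugar.
4. Confirm that the chamber has reached 55 °C. This matters most, since the entire film must be above its melting transition and the slides may be cooler than the holder.
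5. Run the laboratory's standard AC program for two to three hours, maintaining the heat so that the membranes stay fluid as they grow.
6. Switch off the field and let the chamber return slowly to room temperature. Gradual cooling gives the class samples a reproducible thermal history.
7. Expose the viewing glass to 1 mg/mL avidin for 10 minutes, then rinse. This reduces adhesion of positively charged vesicles.
8. Pipette the sample gently into osmotically matched glucose and wait 30 minutes. The denser sucrose inside carries the vesicles to the bottom for counting.

Faceted or wrinkled outlines are normal once DPPC-rich membranes have entered the gel phase. Inspect a batch before the class, and if few vesicles appear, check the heating, film thickness and electrical contacts first.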